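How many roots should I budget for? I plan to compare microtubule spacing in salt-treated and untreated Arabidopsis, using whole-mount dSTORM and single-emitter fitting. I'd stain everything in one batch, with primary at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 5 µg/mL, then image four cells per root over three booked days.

Before counting roots, notice that the whole batch depends on one heavy dose of label in a thick sample. Where signals must be detected separately, crowding and stray light degrade every replicate alike, and averaging can't restore the lost detail.

In roots, illumination has to pass beyond the wall, exciting out-of-focus secondary, and tightly packed filaments give overlapping blinks. The closest pairs would vanish first, inflating spacing and perhaps hiding a salt effect. You might reconstruct nothing. Reports from different labs are mixed, so find out before committing the batch.

Spend your first day on the secondary, since root dSTORM can need as little as 0.04-0.1 µg/mL. Hold the primary steady and try 0.02, 0.04, 0.1 and 0.4 µg/mL. Adopt the most precise condition with continuous filaments in both groups. Then calculate your sample size from the root-to-root variation at that concentration.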